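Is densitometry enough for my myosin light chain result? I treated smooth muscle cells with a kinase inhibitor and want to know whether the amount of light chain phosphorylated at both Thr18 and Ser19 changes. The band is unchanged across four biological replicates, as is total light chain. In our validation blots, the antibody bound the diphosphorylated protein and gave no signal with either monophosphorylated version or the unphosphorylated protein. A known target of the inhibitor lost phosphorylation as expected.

The usual first move is to normalise the phospho band to total light chain and compare treatments, and that is right here.

Neighbouring sites cause trouble when an antibody recognises both singly and doubly phosphorylated protein. Gains in one can then cancel losses in the other, and you would need to capture the digested peptides and quantify each by mass against an isotope-labelled partner. Your validation rules that out. A molecule losing either phosphate disappears from your signal, so the band already follows the species you care about.

Check that your loading and exposures are within the linear range, and subtract local background. Divide phospho by total for each sample, then divide each treated value by its matched control. Calculate the mean and confidence interval on the log ratios, and convert back to fold changes.

If the interval is narrow and includes one, report no appreciable change in diphosphorylated light chain at that dose and time. Your responding control shows that the inhibitor worked, and you don't need mass spectrometry.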